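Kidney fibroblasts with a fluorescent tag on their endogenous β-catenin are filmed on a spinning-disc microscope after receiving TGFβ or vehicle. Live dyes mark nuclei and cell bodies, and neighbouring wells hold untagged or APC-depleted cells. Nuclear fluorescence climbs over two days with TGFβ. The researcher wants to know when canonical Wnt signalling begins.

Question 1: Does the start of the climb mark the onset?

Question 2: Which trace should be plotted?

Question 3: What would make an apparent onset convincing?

**Answer 1.** Nuclei brighten whenever β-catenin accumulates throughout a cell. TGFβ can cause this with Wnt transcription still silent, so the climb cannot date activation.

**Answer 2.** Plot nuclear divided by cytoplasmic mean fluorescence for each cell and frame, first subtracting each compartment's background measured in untagged cells. Proportional accumulation leaves this trace level.

**Answer 3.** The trace should rise above vehicle, in the direction of APC-depleted cells. A level or declining trace shows no nuclear enrichment. Labs report differing outcomes, and sensitivity to short pulses is unproven, so sample AXIN2 along the time course.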